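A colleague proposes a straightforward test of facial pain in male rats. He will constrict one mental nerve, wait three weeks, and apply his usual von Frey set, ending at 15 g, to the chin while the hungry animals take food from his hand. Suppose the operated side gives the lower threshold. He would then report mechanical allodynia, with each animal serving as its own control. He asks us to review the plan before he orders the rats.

The main weakness is the control. In fasted, hand-fed male Sprague–Dawley rats, unilateral mental nerve constriction leaves the injured side's threshold stable and raises the uninjured side's, to roughly double by three weeks. His supposed result is thus obtainable with no fall on the operated side, and one final session cannot tell him which side moved.

His filaments compound the difficulty. Chin thresholds in feeding rats start near or above 15 g, so many readings would sit at his ceiling and hide any rise.

Simply dropping the food is not an established repair. Reward may contribute, but the injury might instead dull both sides while hypersensitivity offsets this on one.

We recommend adding 26, 33 and 40 g filaments, a sham group and three preoperative baselines. He should test blind every few days and plot raw thresholds for each side, expecting a level injured side and a climbing uninjured one. He should report that pattern as a rise on the uninjured side, and reserve "allodynia" for an injured-side fall relative to baseline and shams.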